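Does an astrocyte tool act only on astrocytes? The mouse line Aldh1l1-CreERT2 deletes genes in these brain cells, but can also lower a targeted protein in tongue nerves, whose Schwann cells share Aldh1l1. Exclusivity established in one organ need not hold in the next.

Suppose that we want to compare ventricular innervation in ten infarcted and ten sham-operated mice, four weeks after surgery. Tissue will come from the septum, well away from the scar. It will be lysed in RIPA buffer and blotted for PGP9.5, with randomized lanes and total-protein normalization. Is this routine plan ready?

Again, a marker's reputation is being carried into another organ, where any additional cells expressing it will be mistaken for the target. PGP9.5 takes the place of Aldh1l1, and cardiomyocytes that of Schwann cells. The direction of error is a fact about the heart: infarction raises myocyte expression, even far from the scar, so unchanged or depleted nerves could appear increased.

The plan needs revising. Most PGP9.5 (UCHL1) in mouse myocardium comes from muscle, and the blot cannot measure innervation even in the shams. Reserve tissue for sections before lysis. Stain PGP9.5 together with cardiac troponin T and tyrosine hydroxylase, setting thresholds against myocytes in both groups. At matched depths and orientations, divide fiber area outside myocytes by myocardial area, and report each heart's mean with its myocyte size.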